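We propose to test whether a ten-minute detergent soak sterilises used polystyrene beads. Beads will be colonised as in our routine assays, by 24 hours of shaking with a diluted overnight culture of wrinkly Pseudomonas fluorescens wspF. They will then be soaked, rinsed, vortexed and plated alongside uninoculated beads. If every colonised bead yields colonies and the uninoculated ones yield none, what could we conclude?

Review. Most readers will ask about contamination during handling, which the blank beads would answer.

I also considered that a burdened strain is propagated before testing, giving less burdened variants a chance to spread. Sugar-deficient hamster cell stocks can similarly be overrun by sugar-making cells of unknown origin, which spoils them as controls. On your schedule, some 20–40% of colonies from untreated beads might be smooth, probably through suppression of matrix production.

That misleads when a count is attributed specifically to wrinkly cells. Your question is whether anything survives on routinely used beads, and a survivor of either form answers it equally well. Any mixture is also part of what the soak would have to kill in practice. Run the test as written, without scoring colony forms, and conclude from that result that the soak does not sterilise the beads.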